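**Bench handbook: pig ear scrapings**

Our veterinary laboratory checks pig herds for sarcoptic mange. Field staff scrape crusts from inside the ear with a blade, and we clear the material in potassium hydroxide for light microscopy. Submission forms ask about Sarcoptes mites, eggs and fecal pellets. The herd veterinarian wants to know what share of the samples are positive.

1. **Study reference images of damaged mites and hatched eggs first.** Cutting and hatching may leave nothing whole, and looking only for the requested items can turn a positive sample into a negative report.
2. **Search the entire mount at 100×.** The evidence may be a single small piece.
3. **Log mites, complete eggs and pellet piles separately.** This preserves the conventional result. Mites need mouthparts and most of the body in one field. Piles alone need two experienced readers to agree.
4. **Give mite fragments and shell fragments their own entries.** Otherwise they get dismissed as crust. The former include legs, mouthpart pieces and body pieces. The latter include hinged shells, single halves, slivers and scraps.
5. **Photograph slivers and scraps, and have a colleague check before disposal.** Artefacts look similar.
6. **Divide positive slides by slides examined, with and without fragments, and again discounting slivers and scraps.** This practice comes from limited human scabies evidence, so the gain in pigs must be measured here.
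7. **Never declare a pig mange-free from one slide.** Scrapings can miss mites.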